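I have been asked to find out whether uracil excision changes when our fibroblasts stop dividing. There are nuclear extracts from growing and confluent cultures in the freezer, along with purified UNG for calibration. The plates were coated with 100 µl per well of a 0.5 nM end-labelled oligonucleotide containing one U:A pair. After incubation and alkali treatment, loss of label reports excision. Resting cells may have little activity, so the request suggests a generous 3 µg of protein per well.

That is a lot of nuclear protein for at most 50 fmol of substrate. With no other DNA available, binding proteins will probably cover the oligonucleotide. I would expect weak cleavage that gets worse above roughly 0.5 µg of extract, so both cultures could look inactive beside perfect standards. Moderate salt and blocking protein won't reliably help.

I'll therefore put herring sperm DNA into every sample and standard from the first plate, starting at 1 µg/ml with 100 mM NaCl. This gives those proteins somewhere else to bind.

Next I'll dilute each extract twofold in series from 3 µg. I'll fit the standards' retained signal to y = A·exp(−Bx) + C, obtain activity as x = −ln[(y − C)/A]/B away from the plateau, and compare cultures only where doubling protein doubles activity. Lesion-free wells should keep their label.

The 0.5 µg threshold rests on limited evidence, so I'll check my own wells by adding excess UNG after the extract, before alkali. Less cleavage than in wells given UNG alone would suggest that some substrate is still covered.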